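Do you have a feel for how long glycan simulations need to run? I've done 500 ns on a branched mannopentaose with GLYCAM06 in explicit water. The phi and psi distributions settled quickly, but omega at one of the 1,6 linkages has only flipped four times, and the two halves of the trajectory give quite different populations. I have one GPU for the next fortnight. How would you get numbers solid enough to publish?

Omega populations usually need several microseconds, and four flips are too few to estimate them. I'd spend the fortnight on independent unbiased runs, since a modern GPU should manage roughly 0.5 to 1 microsecond a day on this system.

1. Repartition the hydrogen masses and use a 4 fs step, with 10 to 12 Å of water padding. Check that both 1-4 scaling factors are 1.0, as GLYCAM requires, because protein defaults distort omega populations.

2. Start six runs of 1 to 1.5 microseconds from different gg, gt and tg combinations at the 1,6 linkages. At your present rate, that gives about 50 to 70 flips.

3. Report populations with confidence intervals across runs, along with transition counts, and show that different starts agree. Expect standard errors of roughly 5 to 10 percentage points.

4. Review on day three. If flips remain scarce or you need tighter numbers, switch to well-tempered metadynamics on both omegas and reweight. Umbrella sampling is simpler if only one is slow, with windows every 10 to 15 degrees and 20 to 50 ns each.

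If you can, compare back-calculated H5 to H6 couplings with NMR values, since that tests the force field as well as the sampling. For mannose, expect mostly gg and gt, with little tg.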